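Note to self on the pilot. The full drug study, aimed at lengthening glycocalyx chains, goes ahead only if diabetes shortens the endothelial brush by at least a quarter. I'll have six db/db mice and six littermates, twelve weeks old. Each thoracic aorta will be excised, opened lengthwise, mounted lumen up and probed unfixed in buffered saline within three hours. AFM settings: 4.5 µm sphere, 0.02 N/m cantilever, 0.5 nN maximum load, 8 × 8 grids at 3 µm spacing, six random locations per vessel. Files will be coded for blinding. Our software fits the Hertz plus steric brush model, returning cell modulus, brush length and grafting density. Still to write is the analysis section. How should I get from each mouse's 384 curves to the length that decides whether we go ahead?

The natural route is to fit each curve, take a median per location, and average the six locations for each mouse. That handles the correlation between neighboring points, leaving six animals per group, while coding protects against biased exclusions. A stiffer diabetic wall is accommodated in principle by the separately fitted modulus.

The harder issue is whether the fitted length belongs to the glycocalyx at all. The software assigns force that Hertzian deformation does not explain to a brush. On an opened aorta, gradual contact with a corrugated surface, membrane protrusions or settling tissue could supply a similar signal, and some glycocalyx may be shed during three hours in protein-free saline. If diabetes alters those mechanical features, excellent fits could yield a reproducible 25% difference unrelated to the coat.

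The same doubt applies point by point, since shedding need not be uniform. A location median could mix real lengths from coated sites with meaningless ones from bare sites, and would then move whenever their proportions changed. Even a difference that vanished on removing the coat could reflect coverage alone. The curves therefore need sorting before any aggregation.

How to recognize a bare site cannot be worked out from the settings. Measurements on excised arteries, though few so far, indicate that bare patches are common and often stiffen with depth, which the model reports as a short brush on a stiff cell. Covered sites appear longer and several times softer.

The section should specify a two-component Gaussian mixture on log length and log high-load modulus, fitted to the coded curves. Each mouse contributes the geometric mean length of its long, soft class, with the covered fraction reported separately. The classes should be distinct and form patches when mapped. Partial hyaluronidase digestion of an adjacent piece, against a time-matched sham, should move curves into the short, stiff class, testing whether the long signal is glycocalyx.

The drug study goes ahead if covered-site length is at least 25% lower in diabetic mice, with a confidence interval based on animals that excludes no change. Lower coverage alone does not meet the criterion.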